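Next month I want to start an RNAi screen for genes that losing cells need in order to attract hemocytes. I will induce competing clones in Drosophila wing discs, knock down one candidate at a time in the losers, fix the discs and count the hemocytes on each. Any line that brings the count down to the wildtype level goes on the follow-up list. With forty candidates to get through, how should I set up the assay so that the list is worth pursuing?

My hit list depends on the gap between competing and wildtype discs, and washing can decide that gap. Unwashed fixed discs give widely scattered counts. Three or four gentle 10-minute washes strip most hemocytes from wildtype discs and leave more on competing ones. Further washing depletes those too, so an overwashed tube could pass for a hit.

Labs differ in what they find, so I need a pilot. I will fix both kinds of disc together for 30 minutes at room temperature in 4% paraformaldehyde with 0.05 M EGTA in PBS, using a fluorescent hemocyte reporter to avoid antibody washes. I will count after zero, four and ten gentle washes in PBS with 0.1% Tween-20, and after four vigorous ones. If the competing-to-control ratio rises with gentle washing, I will confirm that on fresh discs. If no condition gives a gap despite competing clones, I cannot screen this way.

Once I have a gap, every line gets identical fixation and washes, with unwashed counts recorded alongside. I will describe hits as changing retention, and test recruitment in living larvae separately.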